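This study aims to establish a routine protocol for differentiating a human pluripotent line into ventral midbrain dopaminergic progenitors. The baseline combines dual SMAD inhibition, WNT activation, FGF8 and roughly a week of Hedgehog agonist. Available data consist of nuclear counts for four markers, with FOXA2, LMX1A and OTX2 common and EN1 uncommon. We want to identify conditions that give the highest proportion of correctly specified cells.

The primary endpoint will be EN1/LMX1A double-positive nuclei divided by all nuclei. We will compare baseline withdrawal against purmorphamine maintained throughout patterning, paired within at least three differentiations, with other factors and harvest day identical. FOXA2 cannot tell us when to stop, because it plateaus, like LMX1A and OTX2, while further Hedgehog stimulation may still raise EN1 considerably. Exposure length therefore joins WNT and FGF8 as a candidate explanation. As prior support is slim, we will accept extension only if the endpoint improves consistently without loss of FOXA2 or OTX2.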